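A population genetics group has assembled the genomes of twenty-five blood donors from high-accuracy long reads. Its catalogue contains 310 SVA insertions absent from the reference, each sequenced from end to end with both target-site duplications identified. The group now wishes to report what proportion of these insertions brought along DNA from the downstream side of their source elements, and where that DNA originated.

The DNA carried in an SVA 3′ transduction can be as short as about 9 bp, often comprising only the source's target-site duplication (TSD), and it may already occur in several related insertions. A 30 bp minimum and a unique-match requirement therefore both lower the count.

Align each insertion to its subfamily consensus and retain all non-SVA sequence before the downstream TSD, disregarding poly(A) and isolated substitutions within it. Leave repeats unmasked.

Test short segments by aligning the entire insertion to closely related elements with their flanks. Accept a segment that matches directly after a candidate's tail, starting with that candidate's TSD. Otherwise, record it as unresolved. For k bases and N candidates, roughly N/4^k exact matches arise by chance. A-rich segments match more readily, so use unrelated SVA flanks to set the shortest credible length.

Map longer segments and examine all strong hits. Those followed by poly(A), or sharing a TSD pair with an SVA, are probably transduced copies. The origin has neither feature and usually exists in chimpanzee. Give the final proportion both including and excluding short calls.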